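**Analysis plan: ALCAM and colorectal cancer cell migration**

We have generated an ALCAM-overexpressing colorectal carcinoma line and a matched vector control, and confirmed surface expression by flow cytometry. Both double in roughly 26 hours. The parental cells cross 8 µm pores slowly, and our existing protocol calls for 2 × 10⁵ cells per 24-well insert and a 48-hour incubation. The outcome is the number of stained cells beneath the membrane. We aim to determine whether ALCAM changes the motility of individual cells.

A transwell count reflects both how well cells move and how readily they leave their neighbors. If ALCAM strengthens cell-cell adhesion, a long, crowded incubation could retain cells on top and make a gain in motility appear as a loss. Our primary outcome will therefore come from sparse inserts fixed early, even though this line is slow.

**Seeding.** Coverage equals cell number × cell footprint ÷ membrane area. For 15 µm cells on 0.33 cm², the existing protocol fills the surface before any spreading. We will use 2 × 10⁴ cells, or about 10% coverage, and keep 2 × 10⁵ as a parallel crowded condition.

**Timing.** Both lines will be piloted at 4, 8 and 16 hours, since the control cannot reveal clumping caused by ALCAM. We will view each upper surface before swabbing and select the earliest time with countable migration and mostly single cells in both sparse groups.

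**Counting.** Low yields will be met first by counting whole membranes and adding inserts. The chosen conditions will be repeated with independent cultures.

**Comparison.** Within each repeat, we will divide the mean ALCAM count by the mean control count for each density and time. Densities will be compared only at matched times, which separates crowding from duration.

**Interpretation.** Agreement between the ratios will argue against crowding as the cause of a difference. If the ratio shifts or crosses one, we will present both conditions without pooling and take the sparse value as the better estimate of individual motility.

**Supporting checks.** We will shake single cells in nonadhesive dishes at about 80 rpm for 15 minutes and count clusters of more than ten cells. Because ALCAM can be shed, each line's conditioned medium will also be tested in the lower chamber against parental cells.

**Limitations.** Evidence for reversal is narrow, and the crossover density is unknown. A density effect would suggest adhesion as the cause without proving it.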